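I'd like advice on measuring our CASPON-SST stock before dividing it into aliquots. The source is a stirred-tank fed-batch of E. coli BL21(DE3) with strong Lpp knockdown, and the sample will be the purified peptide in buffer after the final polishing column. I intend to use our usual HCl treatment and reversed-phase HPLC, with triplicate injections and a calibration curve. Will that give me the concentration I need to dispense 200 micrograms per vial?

Yes, use HPLC as you intend. That assay often misses nearly all the CASPON-SST in crude supernatant from reactor cultures with strong Lpp knockdown, which is why those samples are quantified untreated on a gel. Your sample is purified peptide, for which HPLC remains suitable despite its reactor origin. Keep the injections within your calibration range, average the three results, and correct for dilution. Then divide 200 micrograms by the stock concentration in micrograms per microliter, and dispense that many microliters into each vial.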